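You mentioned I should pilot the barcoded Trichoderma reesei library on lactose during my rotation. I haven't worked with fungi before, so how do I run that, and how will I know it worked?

Compare lactose with glucose in triplicate on plates, harvesting new spores. Liquid cultures can give almost uncorrelated replicates, possibly because lucky germlings dominate. Practice with the parent strain first, checking that it sporulates on both sugars.

1. Count fresh library spores with a hemocytometer, handling open tubes in a biosafety cabinet, and freeze some as your input sample.
2. Spread at least 500 spores per mutant per replicate over large plates of minimal agar containing 2% of either sugar.
3. Incubate at 28 °C with light until new spores mature, roughly four to seven days.
4. Wash off and mix each replicate's spores, extract DNA from a portion, and sequence the barcodes.
5. Score lactose against both the input and glucose, which filters out general sporulation defects.

It worked if replicate fitness scores agree (a correlation around 0.6 is reasonable), auxotrophs drop out on both sugars, and mutants such as xyr1 drop specifically on lactose. Check all three, since known mutants can drop out even when most scores are noise.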